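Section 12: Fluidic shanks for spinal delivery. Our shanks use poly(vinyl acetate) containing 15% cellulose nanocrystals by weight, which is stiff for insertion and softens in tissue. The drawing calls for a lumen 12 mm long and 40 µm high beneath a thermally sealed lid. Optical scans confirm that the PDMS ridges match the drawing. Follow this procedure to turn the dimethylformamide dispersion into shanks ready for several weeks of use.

1. Choose ridges about 50 µm wide. In tissue, adhesion can close a 100 µm lumen however well it was made. The limit is lightly tested and varies with depth, lid thickness and wet stiffness.
2. Cast, then dry for one week at 60 °C under vacuum. Casting captures the ridges, whereas embossing flat film barely marks it.
3. **Before demolding, press film and mold between PTFE sheets for one hour at 90 °C.** Otherwise, sealing will reduce a 40 µm lumen to about 10–20 µm. Treat the lid likewise on its slab. No load is specified, so establish the smallest that protects test pieces.
4. Cool and release. Soften brittle film with water droplets to avoid cracking, then vacuum-dry it for 30 minutes at 60 °C.
5. Soak both parts overnight in deionized water at 20 °C, align, and hold at 50 °C for 15 minutes to seal them.
6. Section a finished spare, because earlier scans cannot reveal bonding losses.
7. Blow air through every submerged shank. Bubbles must appear at the outlets alone, showing an open, leak-free path.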